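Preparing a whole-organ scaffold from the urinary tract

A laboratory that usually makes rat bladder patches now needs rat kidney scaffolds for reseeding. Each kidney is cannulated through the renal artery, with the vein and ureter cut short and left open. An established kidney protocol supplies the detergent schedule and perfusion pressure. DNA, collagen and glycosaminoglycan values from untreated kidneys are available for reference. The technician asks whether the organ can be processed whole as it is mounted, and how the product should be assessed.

The kidney should be perfused whole, in the usual way. Cutting an outlet is useful when detergent is pumped into the lumen of a rat bladder and can escape only through the urethra. That organ fills, loses matrix and retains more DNA, so its apex is removed to let it drain. Here the cannula is in an artery. Fluid travels through the vascular bed and has an open vein to leave by, so no sac is being inflated. Cutting off a pole would only sever vessels and create leaks in the network needed for reseeding.

The work proceeds as follows.

1. Secure the arterial cannula and purge the line of air, because bubbles can block small vessels.
2. Flush out the blood with buffered saline. Even blanching indicates that fluid is reaching the whole organ.
3. Deliver the detergents at the pressure and for the times given in the kidney protocol. Settings for a bladder lumen do not transfer to vascular perfusion.
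4. Complete the full rinse, since residual detergent harms seeded cells.
5. Examine DAPI-stained sections of both cortex and medulla for nuclear material, and check by routine histology that the glomerular and tubular outlines remain.
6. Assay DNA, collagen and glycosaminoglycans alongside untreated kidney.
7. Test an extract of the scaffold for cytotoxicity before adding cells.

Assay results should be expressed by dry weight, because processing changes how much water the tissue holds. Weigh a sample before and after drying to obtain its water fraction, then divide the wet-weight content by (1 − water fraction). The customary DNA limit is 50 ng per milligram of dry tissue. A scaffold that perfused evenly but exceeds this limit may need nuclease treatment, which can be delivered through the same arterial cannula.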